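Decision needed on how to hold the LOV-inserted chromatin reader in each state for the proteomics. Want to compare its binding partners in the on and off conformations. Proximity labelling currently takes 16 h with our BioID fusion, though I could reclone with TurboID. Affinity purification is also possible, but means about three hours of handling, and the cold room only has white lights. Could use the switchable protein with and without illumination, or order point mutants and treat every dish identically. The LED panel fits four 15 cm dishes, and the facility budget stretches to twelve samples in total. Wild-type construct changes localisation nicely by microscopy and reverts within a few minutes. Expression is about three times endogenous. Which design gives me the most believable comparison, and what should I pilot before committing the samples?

I'd reclone with TurboID and compare the switchable protein in light and darkness, using a short biotin pulse. That compares the same protein in both states and records its neighbours before lysis. Affinity purification allows reversion and exchange of partners during handling. Sixteen hours of BioID invites phototoxicity and downstream changes, while point mutants may mimic the states imperfectly or alter stability. C450 mutants can also respond to prolonged light.

Use the twelve samples as triplicates of the switch, lit and dark, and a nuclear TurboID control, lit and dark. Each replicate can then be one session, with two dishes on the panel and two wrapped alongside. Start with 10 minutes of illumination, then 50 to 500 µM biotin for 10 to 15 minutes with the light still on. Handle under red light, stop with ice-cold washes and lyse in denaturing buffer.

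Pilot by microscopy that the new fusion still switches, including at the panel's edges. Then run streptavidin blots at 0, 10 and 30 minutes of biotin, and check that a known partner changes in the pulldown and one dish gives enough material. Threefold overexpression is tolerable, though nearer endogenous is better.

If labelling without added biotin is high, try dialysed serum or miniTurbo. Keep mutants for validating hits, or as the fallback once they reproduce both localisations. If your domain is AsLOV2, try Q513L for the dark state, since it disrupts the relay from the flavin to the Jα helix, and expect that I532E/A536E may only partly mimic the lit state. Locking varies between fusions, so check each in light and darkness for the full labelling time.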